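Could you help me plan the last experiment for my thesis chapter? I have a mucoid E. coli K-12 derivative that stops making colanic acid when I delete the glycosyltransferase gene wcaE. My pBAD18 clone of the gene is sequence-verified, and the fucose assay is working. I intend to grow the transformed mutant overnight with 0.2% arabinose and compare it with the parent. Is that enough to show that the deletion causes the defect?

That comparison could make a good clone look useless. A multicopy plasmid may leak enough transferase for rescue, whereas induction can suppress polymer production. I don't know whether WcaE behaves this way, and precedent is thin, so test both possibilities.

Put the clone and empty pBAD18 separately into both parent and mutant. From arabinose-free starters, inoculate glycerol medium without glucose at 0, 0.0002, 0.002, 0.02 and 0.2% arabinose. Track growth and sample at equivalent phases, since induced cultures may lag. Express fucose per cell density.

For each dose, percent rescue is 100 × (C − M)/(W − M), with C the mutant carrying wcaE, and M and W the empty-vector mutant and parent.

Make zero arabinose your first test. Repeatable rescue there answers your question. Next, see whether inducing wcaE reduces the parent's production or growth against empty vector. If so, discount failed rescue at that dose. If the parent is fine and rescue is partial, go higher. Should nothing work, try a single copy with its native promoter.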